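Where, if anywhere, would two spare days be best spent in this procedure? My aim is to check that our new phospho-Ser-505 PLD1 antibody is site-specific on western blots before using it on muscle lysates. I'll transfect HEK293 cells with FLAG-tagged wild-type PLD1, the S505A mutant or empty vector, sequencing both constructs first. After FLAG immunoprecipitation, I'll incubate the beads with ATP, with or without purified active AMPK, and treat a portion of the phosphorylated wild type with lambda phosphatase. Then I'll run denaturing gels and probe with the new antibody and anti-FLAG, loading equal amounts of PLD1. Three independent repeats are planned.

Overexpressed, immunoprecipitated PLD1 should give you tens of nanograms or more per lane, comfortably enough for a useful antibody. ATP at ordinary kinase-assay concentrations will be in vast excess over it, so the reaction is unlikely to run short. HEK293 cells may already have phosphorylated some Ser-505, which would narrow the difference with and without AMPK, but the phosphatase-treated portion supplies the dephosphorylated comparison regardless.

AMPK could also phosphorylate other residues on PLD1, and that works in your favour. The kinase-treated S505A protein presents those sites at the same loading, so an antibody that recognizes them will give itself away. Loss of signal in the mutant alone might only mean that the antibody needs the serine, but loss after phosphatase shows that it needs the phosphate. Sequencing and anti-FLAG exclude a wrong construct or missing protein as the explanation for a blank lane.

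Endogenous PLD1 carried along on the beads should be tiny beside the tagged protein. Autophosphorylated AMPK and the immunoprecipitating antibody may be plentiful, but their chains run at roughly 65 kDa or below on a reducing gel, well clear of PLD1 near 120 kDa, and the empty-vector sample shows what the beads contribute. Peptide competition would add little to these comparisons, while mass spectrometry would mainly help explain a failure you have not yet had.

Muscle lysate will contain much less PLD1 among many more phosphoproteins, so this experiment cannot promise a detectable band there or establish the identity of every band you see. That is a question for the muscle blots themselves, and more work on the HEK293 material would not answer it. For site specificity, a signal on phosphorylated wild type that disappears with both S505A and phosphatase, with comparable FLAG across three repeats, is convincing.

I would spend the two days nowhere in this procedure. Run it as written, and move on to muscle if you get that pattern.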